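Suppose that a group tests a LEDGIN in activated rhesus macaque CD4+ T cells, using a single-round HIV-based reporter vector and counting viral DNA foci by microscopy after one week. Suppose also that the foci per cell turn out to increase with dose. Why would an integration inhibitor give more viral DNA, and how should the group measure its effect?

Start with what a late count contains. It equals the early integrated copies multiplied by their retention, plus any unintegrated DNA that the microscope detects. A drug can lower the first quantity and still raise the total if it increases the others enough.

In activated primary human CD4+ T cells, untreated copies fall steeply from day 3 to day 7, while copies with CX014442 above its IC50 stay level. This flattens the qPCR curve and can reverse the imaging curve. The leading explanation is that expressing cells are outgrown, while cells with drug-silenced proviruses keep up. Alternatively, unintegrated DNA may inflate early values while integration after washout sustains treated ones.

For macaque cells, the pattern needs checking. Run nested Alu-LTR qPCR with macaque-compatible primers on days 3 and 7. Subtract background using uninfected and no-Alu controls, normalize to CCR5, and divide late by early copies for vehicle and every dose.

Unequal ratios show that timing matters, whatever the cause. In that case, report both curves and use day 3 as the best available, though unvalidated, estimate.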